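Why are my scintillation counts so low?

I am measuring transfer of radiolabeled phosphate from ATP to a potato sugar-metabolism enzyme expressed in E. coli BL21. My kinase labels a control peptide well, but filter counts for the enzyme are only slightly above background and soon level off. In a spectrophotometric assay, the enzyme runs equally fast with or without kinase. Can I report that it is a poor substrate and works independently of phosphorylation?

**Best answer:** Neither conclusion is safe yet. Your counter sees only phosphate added during the reaction. E. coli has its own Ser/Thr kinases, which may have filled the sites with unlabeled phosphate, even though your enzyme has no kinase domain. That could leave it both hard to label and already switched on. You need to strip the phosphate and then put it back.

1. Dialyze the enzyme against 1,000 volumes of 20 mM MOPS pH 7.5 and 1 mM DTT, with salt if needed. Save some untreated.
2. Give another portion two hours at 30°C with lambda phosphatase in its buffer plus 1 mM MnCl₂. Use a dose beyond which a phospho-Ser/Thr blot fades no further. Handle a mock portion identically without phosphatase.
3. Repurify both portions, since leftover phosphatase would remove your label.
4. Incubate each with active or kinase-dead kinase for an hour at 30°C. Start with 50 mM HEPES pH 7.9, 10 mM MnCl₂ or your kinase's preferred metal, 1 mM DTT and 0.2 mM ATP. Run parallel reactions with and without tracer.
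5. Subtract kinase-only counts, then divide by the ATP's counts per picomole and by picomoles of enzyme to get phosphates added per molecule. Confirm on a gel that the label is on your enzyme.
6. Compare nonradioactive untreated, mock, stripped and rephosphorylated samples for phospho-signal per tag signal and for rate at equal enzyme concentration.

Better labeling of stripped than mock enzyme suggests that sites were occupied. If the rate falls and your kinase restores it, phosphorylation probably promotes activity, whereas loss alone could be damage. If the rate survives verified stripping, phosphate is dispensable in this assay.

Nobody knows how common this problem is. Intact mass spectrometry showing unmodified enzyme would let you skip the pretreatment. Claiming a strict requirement would take site mapping and mutants.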